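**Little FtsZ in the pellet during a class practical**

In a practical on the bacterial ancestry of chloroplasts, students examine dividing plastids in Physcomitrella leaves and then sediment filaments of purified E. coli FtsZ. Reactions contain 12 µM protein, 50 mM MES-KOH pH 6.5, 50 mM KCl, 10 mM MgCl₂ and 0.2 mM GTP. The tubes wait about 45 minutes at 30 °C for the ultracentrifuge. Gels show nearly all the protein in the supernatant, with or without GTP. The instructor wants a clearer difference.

**Diagnosis:** The GTP is probably running out before the spin. Bacterial FtsZ hydrolyzes several GTP molecules per subunit each minute, and its filaments come apart once the supply is exhausted.

The buffer can stay. A mildly acidic buffer is a problem when the purified protein is Physcomitrella FtsZ1-2 or FtsZ2-1, since those aggregate unless kept alkaline. Here the moss is only a microscope specimen. The tubes contain the E. coli protein, for which MES at pH 6.5 is standard.

**Action:**

1. Have students prepare their mixtures without nucleotide and wait until the rotor is free.
2. Add fresh, neutralized GTP to 2 mM, giving control tubes the same amount of GDP.
3. Incubate for about two minutes, then spin at roughly 250,000 × g for ten minutes at 25 °C.
4. Remove the supernatants promptly, resuspend each pellet in the original volume, and load equal volumes on the gel.

Expect a distinctly stronger pellet band with GTP, although some protein will remain soluble. If the difference is still weak, try a fresh protein aliquot.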